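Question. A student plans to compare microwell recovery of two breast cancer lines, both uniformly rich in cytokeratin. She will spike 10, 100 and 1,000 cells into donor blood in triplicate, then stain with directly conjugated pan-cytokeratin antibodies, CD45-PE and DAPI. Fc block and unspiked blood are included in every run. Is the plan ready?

Model answer. Leukocytes might be mistaken for tumour cells, but CD45 staining and the unspiked controls address that.

One test strength is being applied to two targets. This can make a weaker responder seem inert, as when stripes of a guidance protein steer one neuronal population but are too dilute to halt another. In tumour counting, the equivalent is a cytokeratin-poor line, most of whose cells stay invisible with direct conjugates.

That failure requires a target near or below the detection limit. Both these lines express strongly, and for such cells direct staining is adequate, with little to gain from amplification.

The plan is ready. She should count nucleated, cytokeratin-positive, CD45-negative cells, calculate recovery as 100 × detected / spiked, and check linearity across the three levels.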